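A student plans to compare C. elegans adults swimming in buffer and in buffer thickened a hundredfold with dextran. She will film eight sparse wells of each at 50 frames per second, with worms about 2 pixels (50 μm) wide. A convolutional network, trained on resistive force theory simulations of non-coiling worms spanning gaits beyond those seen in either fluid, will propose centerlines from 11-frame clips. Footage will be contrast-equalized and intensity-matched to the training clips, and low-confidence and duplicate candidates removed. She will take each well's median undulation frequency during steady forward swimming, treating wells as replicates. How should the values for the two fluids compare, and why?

I am really measuring how often the body bend repeats. Adults swim at roughly 2 Hz in buffer, giving about 25 frames per cycle, and although they are only 2 pixels wide, they are about 40 long, so their bends should be clear.

Could a network trained on simulations misread real worms? Small centerline errors would disturb amplitude much more than period. To create a difference where none existed, or hide a real one, it would have to invent many rhythmic tracks or selectively lose worms by frequency. Sparse wells, broad training gaits and non-coiling forward swimming make that unlikely. Dextran could reduce contrast by raising the refractive index, but equalization largely handles this, and a fainter worm keeps its rhythm. If viscosity had no effect, I would expect matching medians.

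I expect lower frequencies in dextran, but only modestly so: as a rough estimate, 1.2 to 1.6 Hz against 1.7 to 2 Hz in buffer. In buffer, fluid drag is small compared with the body's own resistance to bending, so even a hundredfold increase only begins to shift the worm toward its slower, shorter-wavelength crawling gait. The difference should reflect that real response to load.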